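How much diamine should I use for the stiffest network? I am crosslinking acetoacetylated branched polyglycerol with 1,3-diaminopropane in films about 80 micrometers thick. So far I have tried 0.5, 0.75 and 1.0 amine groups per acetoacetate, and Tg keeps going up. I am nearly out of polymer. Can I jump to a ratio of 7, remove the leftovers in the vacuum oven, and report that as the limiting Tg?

That shortcut suits longer diamines, whose Tg levels off. With yours, expect a maximum near 1.2 followed by a decline. The likely reason is that surplus diaminopropane binds by one nitrogen, then attacks its own enamine with the other. This makes a six-membered aminal that connects no chains and stays through the vacuum bake, even in thin films.

Spend your remaining polymer on ratios of 1.2, 1.5 and 2.2, and report the peak. Compare swelling to see whether crosslinks really are being lost, because elemental nitrogen may look stoichiometric either way.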